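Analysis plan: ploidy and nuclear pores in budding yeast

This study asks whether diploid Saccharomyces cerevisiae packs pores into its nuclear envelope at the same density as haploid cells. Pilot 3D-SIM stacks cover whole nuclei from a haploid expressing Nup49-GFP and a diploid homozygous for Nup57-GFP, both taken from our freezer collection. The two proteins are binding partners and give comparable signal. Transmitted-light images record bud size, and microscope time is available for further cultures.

The natural first analysis is to pool the pilot nuclei and test diploid against haploid counts. That would confound ploidy with marker. In fission yeast, tagged nucleoporins give reproducibly different counts that brightness and subcomplex do not predict. The evidence is lightly replicated and confined to that species, so we will measure the offset here.

**Design.** Both ploidies will carry Nup49-GFP at every copy of the locus and be imaged together in each independent experiment. Cells will be matched for stage by bud size. Before using Nup57-GFP for confirmation, we will establish its haploid baseline over replicates alongside the Nup49-GFP haploid.

**Detection.** Software will repeatedly record the brightest remaining voxel and mask a surrounding spheroid, initially 320 nm across and 625 nm deep, stopping at 25% of the nucleus's peak. Settings will be fixed after visual review.

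**Density.** Counts will be divided by convex hull area to account for larger diploid nuclei. Up to 10% of points may be discarded where this raises the proportion on the hull. Lobed nuclei will be flagged as unreliable.

**Primary outcome.** Each diploid density will be divided by the mean haploid density for the same marker and experiment. We will report these ratios across replicates. Confirmation means similar ratios with Nup57-GFP, even if absolute counts differ.

**Undercounting.** We will process simulated nuclei of both sizes with known pore numbers and our blur and noise, then divide observed counts by the fraction recovered. Random placement understates clustering losses, and corrected values will still be labeled by marker.

**Supporting checks.** Background-subtracted total nuclear fluorescence from unreconstructed images will be divided by surface area. Lower spot density without a fall in this value will raise suspicion of clustering. If the markers disagree, we will label both in different colors in one strain and match spots within 250 nm.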